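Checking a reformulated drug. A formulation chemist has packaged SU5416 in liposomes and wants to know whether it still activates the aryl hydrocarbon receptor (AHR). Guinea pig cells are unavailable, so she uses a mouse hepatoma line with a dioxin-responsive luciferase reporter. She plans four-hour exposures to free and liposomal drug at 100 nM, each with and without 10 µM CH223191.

Even free SU5416 should keep most of its signal despite the hundredfold antagonist excess. CH223191 is ligand-selective, and this potent agonist largely escapes it while still requiring AHR. A persistent signal therefore cannot be blamed on the liposomes. Evidence is limited and varies among laboratories, so titrate the antagonist against each preparation, with 1 nM TCDD as the blockade control. Calculate retention as (combination − antagonist alone) / (agonist alone − vehicle). Where retention is high, establish receptor dependence by comparing AHR-deficient cells with wild-type or receptor-restored cells.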